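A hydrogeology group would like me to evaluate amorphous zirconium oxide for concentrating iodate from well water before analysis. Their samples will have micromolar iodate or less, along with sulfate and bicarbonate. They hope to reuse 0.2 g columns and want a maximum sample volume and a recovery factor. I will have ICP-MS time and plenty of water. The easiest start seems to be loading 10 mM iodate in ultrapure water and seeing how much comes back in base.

A recovery factor from that test might bias every sample they run. This oxide holds on to roughly a tenth to a fifth of a pure 10 mM loading despite NaOH. Loaded from 1 mM iodate with 0.1–10 mM sulfate, it usually lets go of everything, but it holds much less, about tenfold less at the top of that sulfate range. Complete recovery is not established for trace iodate or natural water, so I cannot assume 100% either. Whether sulfate prevents the residue or lighter loading does is unsettled.

The essential thing is to test their water at its own iodate level and pH. Spiking it to millimolar levels would defeat the purpose, and so would making an imitation with chloride or nitrate in place of sulfate.

I will pump it through fresh columns until the emerging iodate plateaus at the incoming level, noting the volume at which it first breaks through. Since the water may contain other forms of iodine, I will separate iodate chromatographically ahead of the ICP-MS. Next comes a rinse of about 15 mL of deionized water. What I delivered, less what escaped in the effluent and rinse, is what was bound.

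Then I will elute with 0.1 M NaOH until the signal is negligible and divide the eluted amount by the bound amount. An apparent loss could be an error in my balance, so I will reserve a parallel column for measuring iodine on the solid.

Before each reload, I will wash the bed, feed 0.1 M HCl until the effluent is as acidic as the influent, and rinse briefly. That fully renews uptake with sulfate-rich millimolar feeds, and repeating the sequence will show whether it does here. I will do about four rounds and examine the first by itself, since new packing can behave differently.

I will give the group a sample volume safely below breakthrough, check recovery at that volume, and supply separate factors for new and reused columns, all measured in their well water.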